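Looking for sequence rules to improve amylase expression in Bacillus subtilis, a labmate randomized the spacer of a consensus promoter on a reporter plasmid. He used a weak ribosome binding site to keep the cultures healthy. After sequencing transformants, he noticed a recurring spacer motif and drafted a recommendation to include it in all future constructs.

Sequences like these come only from cells that tolerated their promoter. Nearly optimal designs can lose most variants even with weak translation, so his motif might aid survival by reducing transcription. That is known from just one E. coli system and needs checking here. He should assemble his library beside promoterless and suboptimal-spacer versions, in replicate with matched DNA and cells, then compare colony counts and several dozen sequences each. Fewer colonies plus motif enrichment would suggest selection and a false ceiling. Before recommending the motif, he should fix it in an otherwise random library and measure output.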